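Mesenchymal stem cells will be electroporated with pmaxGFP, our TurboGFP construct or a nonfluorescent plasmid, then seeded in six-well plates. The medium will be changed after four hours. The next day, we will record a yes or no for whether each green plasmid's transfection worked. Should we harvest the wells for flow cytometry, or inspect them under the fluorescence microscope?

Autofluorescence might be mistaken for expression, but the nonfluorescent well covers that.

The wells do differ in a side trait that affects the readout, which can create false rankings. Similarly, enlarged fluid cavities in the brain may inflate an MRI measure of tissue damage. Here, pmaxGFP's reporter yields brighter cells and more positives than the related TurboGFP, so ranking the backbones would require identical reporters.

However, this protocol ranks nothing. Clearly green cells establish that transfection worked, whatever the neighbouring well shows, so the microscope and the existing plasmids will do.

1. Set the exposure using the nonfluorescent well.
2. Inspect several fields in each other well.
3. Record yes wherever healthy, attached cells are clearly brighter than background.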